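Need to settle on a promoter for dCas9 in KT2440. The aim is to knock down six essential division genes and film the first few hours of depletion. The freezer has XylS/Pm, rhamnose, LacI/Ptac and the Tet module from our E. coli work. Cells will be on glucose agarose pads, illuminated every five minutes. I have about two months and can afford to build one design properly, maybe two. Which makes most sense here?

I'd use rhamnose, with rhaRS and PrhaB driving a single chromosomal copy of dCas9. With essential genes, a tight off state matters most, because leak gives you sick cells and suppressors before filming starts. This system is very tight in KT2440, works on glucose, and uses a light-stable inducer that the cells don't consume.

XylS/Pm is my second choice. It induces quickly and strongly with 0.5 to 1 mM 3-methylbenzoate, but tends to leak more. LacI/Ptac is usually too leaky for this job. I wouldn't spend a build on the Tet module, since a cassette that is tight in E. coli can be almost fully on without inducer in P. putida. This varies between designs and labs, so yours would first need a GFP test in the exact cassette and backbone, with and without aTc. Also, aTc is light-sensitive, which could make dosing drift under repeated violet or blue excitation.

1. In weeks one to three, integrate the dCas9 cassette with mini-Tn7 and put constitutively expressed guides on a low-copy plasmid. Design two or three per gene against the non-template strand near the start, plus a non-targeting control.
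2. In week four, pilot with ftsZ, where filamentation is an easy readout. Uninduced cells should match the control in length and growth rate. Try 0.1, 1 and 5 mM rhamnose, with 10 mM if the response is weak.
3. In weeks five to eight, film all six. Grow cells to exponential phase in the pad medium, spot them onto 1.5% agarose containing rhamnose and image at 30°C. Seed sparsely and leave an air space, because P. putida needs oxygen. Include an uninduced pad and an induced non-targeting control to reveal phototoxicity or dCas9 toxicity.

Expect a lag of a few generations, since dCas9 must accumulate and the existing protein must dilute out. If that uses up too much of the movie, induce in liquid 30 to 60 minutes before mounting.

Save your second build for the pilot result. Switch to XylS/Pm if induction is too slow, or weaken the dCas9 ribosome binding site if uninduced cells elongate. Also check each gene's operon position, because CRISPRi silences downstream genes too, particularly relevant in the dcw cluster containing ftsZ.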